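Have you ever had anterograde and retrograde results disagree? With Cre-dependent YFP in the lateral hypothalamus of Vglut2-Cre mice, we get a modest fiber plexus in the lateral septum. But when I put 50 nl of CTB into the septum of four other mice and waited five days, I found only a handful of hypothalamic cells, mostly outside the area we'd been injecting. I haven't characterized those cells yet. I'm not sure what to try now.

The two methods often disagree, and my best bet is that your CTB missed the terminal field. The lateral septum is large and topographically organized, so 50 nl could easily miss a modest plexus. Five days is usually workable, although seven to ten may improve weak labeling.

The next possibility is that the CTB is right, and your virus reached neighboring Vglut2 neurons that supply those fibers. The cells outside your target make that worth taking seriously, particularly if they lie toward the preoptic or supramammillary areas, which both project to the septum. Third, the YFP axons may be passing through, and so take up little CTB.

Start with the tissue you have. Plot the CTB deposits and YFP plexus on the same atlas plates, then compare the retrograde cells with the full viral spread, including the needle track. Immunostain for both CTB and YFP, since native fluorescence underestimates them. Deposits outside the plexus mean you haven't yet tested the projection. Deposits within it, with retrograde cells in the viral fringe, point to a neighboring source. At 63x, branches and boutons favor terminals, while smooth, straight axons favor passage. RNAscope for Slc17a6 will show whether the CTB cells are glutamatergic, since CTB labels inputs regardless of transmitter. Negative cells within the viral spread could still supply a few fibers, because these vectors can leak without Cre. If you find such cells, co-stain the septum for VGLUT2 and look for it inside the YFP boutons through successive confocal planes.

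Next, I'd inject 100 to 150 nl of a Cre-dependent AAVretro reporter into the densest part of the plexus in three or four Vglut2-Cre mice, mark the site with fluorescent beads, and wait three to four weeks. Angle the approach to avoid the ventricle. AAVretro misses some pathways, so also repeat 0.5 to 1% CTB at those coordinates in a couple of mice. Strong hippocampal labeling is a handy check that uptake and transport worked, including in your existing brains.

If the source remains unclear, put 20 to 30 nl of a Cre-dependent synaptophysin reporter into your original site and the CTB-positive area in separate mice, and see which produces septal boutons.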